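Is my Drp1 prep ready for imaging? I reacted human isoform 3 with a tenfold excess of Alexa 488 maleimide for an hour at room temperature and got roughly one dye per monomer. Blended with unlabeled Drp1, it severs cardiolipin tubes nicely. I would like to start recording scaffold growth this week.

Not yet. Those labeling conditions can leave essentially no lipid-stimulated GTPase activity, so your unlabeled Drp1 may be doing all the severing. Findings differ between labs, so check your conjugate by itself against wild type. It should stay bound to washed tubes and hydrolyze GTP clearly faster with cardiolipin liposomes than without.

If it fails, apply both tests to BODIPY-FL iodoacetamide labeling, watching for aggregation, or to mEGFP fusions. Neither terminus is harmless, but a C-terminal fusion mixed equally with unlabeled protein is one workable choice.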